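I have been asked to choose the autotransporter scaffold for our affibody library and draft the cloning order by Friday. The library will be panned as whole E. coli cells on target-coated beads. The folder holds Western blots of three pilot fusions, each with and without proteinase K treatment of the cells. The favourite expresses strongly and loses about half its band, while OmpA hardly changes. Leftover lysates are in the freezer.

Panning needs cargo outside the cell, and I cannot yet tell whether any is there. A troublesome fusion can let protease into the periplasm, destroying nearly half the soluble protein while largely sparing OmpA. That could explain the favourite's entire loss.

Before ordering, I will blot those same lysates for soluble periplasmic SurA and calculate treated over mock for each band. A scaffold qualifies only if its fusion falls clearly further than its own SurA and unpermeabilized cells stain for the cargo. If the two bands fall together, display remains unproven.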